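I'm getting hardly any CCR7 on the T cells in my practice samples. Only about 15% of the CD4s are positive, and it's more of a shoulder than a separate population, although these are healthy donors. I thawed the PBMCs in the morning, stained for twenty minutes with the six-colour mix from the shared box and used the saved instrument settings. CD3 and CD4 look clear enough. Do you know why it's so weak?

My best bet is the staining conditions, made worse by the thaw. CCR7 often stains poorly in twenty minutes, especially in the cold, and can be lower on freshly thawed cells. In healthy donors you'd expect roughly 60 to 85% of CD4s to be positive. CD3 and CD4 are abundant enough to look fine regardless.

Next time, rest the cells in complete medium at 37 °C for at least two hours, or overnight. Stain with CCR7 alone for 20 to 30 minutes at 37 °C, then add the other antibodies for your usual twenty minutes. Include a viability dye, and stain before any fixation.

The shared mix is my second suspect, since it may be old, contain too little CCR7 antibody or include a degraded tandem dye. Make yours fresh from the stock vials. The saved settings come third, because low gain or outdated compensation can blur a dim marker. Run fresh single stains, and set the gate using a control containing everything except CCR7.

To tell these apart, split one thawed sample into four tubes: the shared mix as before, fresh mix stained the same way, fresh mix with the warm step, and that last condition after resting. Whichever change brings out the population is your answer. Add CD45RA if it isn't in the panel, as CD45RA-positive CD4s should be nearly all CCR7-positive and make a handy internal control. Don't rely on CD62L for this, because it is lost with freezing and thawing.

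If you still see only a shoulder, titrate a new vial on a bright dye such as PE or BV421 (G043H7 is a dependable clone), and run fresh blood alongside. Good staining in the fresh sample alone would point to how the PBMCs were frozen or thawed.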